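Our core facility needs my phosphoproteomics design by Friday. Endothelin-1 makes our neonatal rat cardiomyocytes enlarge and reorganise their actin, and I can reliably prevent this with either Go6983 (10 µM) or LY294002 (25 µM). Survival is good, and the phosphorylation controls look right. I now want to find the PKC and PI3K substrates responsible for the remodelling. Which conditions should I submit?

The usual design compares stimulated cells with and without each drug, but it could mislabel calcium-dependent sites as kinase substrates. Both compounds reportedly affect L-type channels, and reproducibility, survival and phosphorylation controls cannot reveal that.

Run an imaging pilot first. Include replenished wortmannin (up to 1 µM), an unrelated PKC inhibitor, PMA alone for sufficiency, and separate nifedipine and diltiazem titrations. Remodelling that persists despite verified kinase suppression makes the corresponding hit probably off-target. Submit only kinase arms supported by both inhibitors. Add a channel-blocker arm if both blockers work, treating that mechanism as provisional.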